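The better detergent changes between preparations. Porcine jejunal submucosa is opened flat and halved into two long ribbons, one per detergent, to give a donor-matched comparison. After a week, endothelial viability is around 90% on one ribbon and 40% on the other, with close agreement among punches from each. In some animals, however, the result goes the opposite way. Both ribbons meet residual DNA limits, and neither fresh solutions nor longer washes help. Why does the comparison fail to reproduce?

Most likely, detergent is confounded with position around the gut. Jejunal submucosa has smooth and wrinkled regions side by side, and endothelium can survive much better on the smooth one. Depending on your cut, one ribbon gets more of it, and the winner follows the tissue. Punches agree because they subsample one ribbon, and DNA limits say nothing about surface structure.

1. Identify both regions by appearance, mark the luminal face, and exclude Peyer's patches seen against a light. Check leftovers or photographs to see whether past winners were smooth.
2. Cut short, full-circumference segments and randomize several to each detergent per animal, punching each region separately. Compare detergents within each region at day 7, with animals as replicates.
3. To confirm, since the size of the effect is uncertain, process smooth and wrinkled ribbons with one detergent. A persisting gap implicates anatomy.

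If that gap disappears, check whether ribbons were getting flipped by seeding both faces, since the luminal and abluminal surfaces support cells differently.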